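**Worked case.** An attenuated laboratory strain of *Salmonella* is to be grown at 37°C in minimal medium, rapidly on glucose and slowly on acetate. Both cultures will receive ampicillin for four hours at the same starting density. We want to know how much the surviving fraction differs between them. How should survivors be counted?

Any count based on regrowth measures survival together with tolerance of the recovery conditions. When a method depends on a further response, cases lacking that response are scored as negative. In nematodes, for example, the regulator DAF-16 can be needed for long life without inducing its two standard reporter genes, for unknown reasons.

Here the further response would be colony formation on rich agar. In *E. coli* from minimal medium, this can undercount ampicillin survivors about fiftyfold in fast cultures while hardly affecting slow ones, probably because damaged cells die on transfer. *Salmonella* also suffers plating losses. Their size here is unknown, but we should suspect that plates would flatter acetate.

Count by most probable number (MPN) in the treatment medium. Wash out the drug and prepare at least three tenfold series, 50 µL into 450 µL, keeping each culture on its own carbon source. Incubate until no further wells cloud, read an MPN table, and divide by the pretreatment MPN. Plate the same suspensions alongside, and judge agreement separately for glucose and acetate.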